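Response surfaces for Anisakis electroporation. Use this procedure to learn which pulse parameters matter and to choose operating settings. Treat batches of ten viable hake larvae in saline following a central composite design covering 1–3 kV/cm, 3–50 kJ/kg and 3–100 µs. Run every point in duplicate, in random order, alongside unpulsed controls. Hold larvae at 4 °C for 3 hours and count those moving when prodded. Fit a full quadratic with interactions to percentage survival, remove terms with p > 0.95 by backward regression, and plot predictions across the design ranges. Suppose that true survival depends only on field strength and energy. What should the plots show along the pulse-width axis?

If pulse width has no effect at fixed field and energy, the true surface is flat along that axis. Your plots, though, show whatever terms the regression keeps. A null term exceeds p = 0.95 only about 5% of the time, so your rule will probably retain all four width terms: the linear, the squared and both interactions. With ten larvae, sampling error reaches about 16 percentage points per batch, enough to leave fitted tilts or bows of roughly 5–10 points. A quadratic also fits plateaus at 0% and 100% poorly, and in this design some of that misfit can leak into the squared width term.

Check, too, that each nominal energy can be delivered. If your saline is physiological, at roughly 1.5 S/m, a single 100 µs pulse at 3 kV/cm deposits about 13 kJ/kg. A 3 kJ/kg target is then unreachable with long pulses but attainable with short ones. Entering the target rather than the delivered energy would attribute any extra killing to width.

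Finally, prodding measures the ability to move, so stunned larvae count as dead. That could shift your chosen settings, but it would create a width trend only if stunning itself depended on width, which nothing here establishes.

As written, expect the plots to show spurious slopes or curvature along the pulse-width axis, probably smaller than the field and energy effects but possibly suggesting an optimum. Their direction cannot be predicted, and you shouldn't choose a width from them. If you meant 95% confidence, remove terms at p > 0.05. Preferably, fit the counts by logistic regression using delivered energy and test the width terms together. They should then usually drop out, leaving flat lines, and you can confirm your chosen settings on fresh batches.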